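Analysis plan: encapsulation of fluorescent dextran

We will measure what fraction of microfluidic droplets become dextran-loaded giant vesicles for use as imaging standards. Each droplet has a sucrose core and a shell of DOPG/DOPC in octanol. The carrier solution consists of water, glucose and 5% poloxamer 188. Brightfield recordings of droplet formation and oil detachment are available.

Yield will count only dextran-filled vesicles with fluorescently labeled membranes, because burst droplets also shed oil. Without glycerol, 5% poloxamer can cause bursting during octanol separation. Laboratories see anything from routine survival to almost complete loss, without explanation, so a pilot batch will be scored first.

If it bursts, we will try 0.1% w/v poloxamer outside. If oil caps then persist in these salt-free solutions, we will try confined flow near 1 mm/s, more lipid or DOPG, or one minute at 2,000 × g. These remedies come from one setup, so we will rescore each change.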